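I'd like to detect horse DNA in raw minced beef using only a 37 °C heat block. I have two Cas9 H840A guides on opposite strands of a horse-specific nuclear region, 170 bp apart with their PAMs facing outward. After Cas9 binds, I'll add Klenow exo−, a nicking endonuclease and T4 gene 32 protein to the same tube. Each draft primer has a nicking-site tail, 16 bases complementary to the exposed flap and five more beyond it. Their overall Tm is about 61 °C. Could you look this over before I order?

Lengthen both 3′ ends first. Cas9 apparently stays bound and stops the polymerase coming from the other site, so a first-round strand never acquires the opposite flap sequence. Your second primer could grip it with just five bases, in a duplex that gene 32 protein weakens further. You could get linear copying without exponential amplification.

1. Keep the tails and the segments covering protospacer positions 16 to 1, where 1 is farthest from the PAM. Their Tm needs little tuning.
2. Continue complementing the same strand past position 1, toward the other site, until this overhang alone has a nearest-neighbor Tm above 50 °C. Expect to need 15–25 bases.
3. Sketch each first-round strand ending at the opposite protospacer's inner edge, and confirm that the other primer still clears 50 °C on it.
4. Preincubate with loaded Cas9 for 15 minutes. Amplify for 90 minutes with 50 nM of each primer and, for genomic DNA, 8 µM gene 32 protein.

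Read the product with probes against its middle. A tube without Cas9 should give no specific signal.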